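A supporting ingredient, when concentrated, can change the process it supports. In protein mass spectrometry, buffer ions weaken the pull between oppositely charged stretches of a disordered chain. The chain spreads out, so its measured size partly reflects the solution chosen to carry it.

In mildly acidic bacterial cultures, strong phosphate buffer can make organic acids much more inhibitory, possibly by raising ionic strength. Buffer alone may allow normal growth, so a separate control gives false reassurance.

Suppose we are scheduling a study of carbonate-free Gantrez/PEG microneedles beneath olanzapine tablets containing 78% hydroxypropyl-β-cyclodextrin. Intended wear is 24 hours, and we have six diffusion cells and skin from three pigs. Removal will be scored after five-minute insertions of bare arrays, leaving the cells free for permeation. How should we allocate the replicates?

This schedule assumes that the most plentiful ingredient is inert, although abundance magnifies slight effects. Cyclodextrin takes the buffer's place, and the gel that of the protein or culture. Bare insertions, like buffer-only controls, miss any interaction, so replicating them could simply make us confident in a fragile patch.

With carbonate present, Gantrez/PEG needles that pass dry tests can shed tips by 24 hours under such tablets, though not under glucose. Citric-acid-crosslinked PVA/PVP survives. Since the mechanism is unproven, the carbonate-free gel is suspect until tested with its reservoir.

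Give the first run to that test, assigning one cyclodextrin cell and one glucose cell to each pig for 24 hours. Examine arrays and skin under magnification before wiping, and record the percentage of tips missing per array. If only cyclodextrin causes loss, change to PVA/PVP before scheduling permeation replicates.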